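When you inject an insect larva to test for improved immunity in the adult, substituting killed bacteria for live ones can erase the effect you are looking for. In the mosquito Anopheles gambiae, larvae injected with live E. coli become adults that carry roughly 60–80% fewer bacteria after an E. coli challenge than adults from untreated larvae. Heat-killed E. coli, like sterile injury, does almost nothing to these loads. Killing the inoculum is a tempting way to avoid carrying infection through metamorphosis, but a negative result with killed bacteria alone does not show that larval infection leaves adult immunity unchanged.

The stimulus need not be alive, because undegradable microspheres also lower adult loads, by about 60%. One possible reason that killed bacteria fail is that they are degraded and the stimulus must persist through metamorphosis. Alternatively, a single dose of heated cells, which cannot multiply, may simply be too weak to trigger a lasting response.

Either way, make live E. coli the main treatment. Injecting early fourth-instar larvae in the mesothorax with 69 nL of laboratory E. coli in LB broth, about 34,000 colony-forming units, works. Challenge five-day-old adults by injecting live E. coli into the thorax, measure bacterial loads 24 hours later, and compare them within each sex with challenged adults from untreated and broth-injected larvae. If you must avoid larval infection, injecting larvae with 69 nL of 1 µm carboxylate-modified microspheres at 0.2% solids in phosphate-buffered saline also works, although it tests a response to particles rather than to bacteria.

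Live bacteria can carry over into the adult. Describe the result as immune activation across life stages, and reserve "priming" for cases where you show that immunity returns to rest before the challenge. Lower loads also do not mean general protection: females from E. coli-infected larvae do not survive an adult E. coli infection meaningfully better, and they are more susceptible to rodent malaria.

The failure of killed bacteria is known for one mosquito colony and one dose of E. coli heated at 95°C for 10 minutes. Whether it extends to other doses, killing methods, bacteria or insects isn't established. Live species are not interchangeable either, as larval infection with Enterobacter or Staphylococcus aureus lowers adult E. coli loads well in females but much less in males.

If you need a killed preparation under other conditions, split one larval cohort among that preparation, the same culture live, and sterile broth, and compare adult loads after challenge. Killed bacteria are fine where both preparations lower loads similarly relative to broth. By default, use live E. coli and treat the heat-killed group only as a comparison.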